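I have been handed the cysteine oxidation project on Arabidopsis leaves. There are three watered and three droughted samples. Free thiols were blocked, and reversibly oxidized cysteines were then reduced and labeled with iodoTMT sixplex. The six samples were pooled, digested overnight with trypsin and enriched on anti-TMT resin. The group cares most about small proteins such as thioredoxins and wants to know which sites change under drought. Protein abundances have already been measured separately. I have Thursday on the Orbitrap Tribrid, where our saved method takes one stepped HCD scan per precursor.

Can one scan give me both the sequence and the six reporters? That becomes a problem when iodoTMT-labeled proteins enter the instrument intact. Whole proteoforms need far more energy to release reporters than to give useful sequence fragments, so stepped HCD can leave roughly three quarters of the cysteine-containing identifications without a full set of channels. For those I would pair a 25% CID scan with an 80% HCD scan.

These samples were digested with trypsin, though. My precursors are peptides, whatever the size of their parent proteins, and peptides give sequence ions and reporters within an ordinary stepped energy range. A second scan would cost cycle time and identifications for little gain. The saved method is the right one.

1. I will desalt the enriched pool and inject a small portion to check loading and chromatography.
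2. I will acquire with the usual stepped HCD scan and narrow isolation window, making sure that the scan range includes the reporters at m/z 126 to 131.
3. I will search with trypsin specificity, allowing iodoTMT and the blocking group as alternative cysteine modifications, and filter to a 1% false discovery rate.
4. I will extract the reporters and apply the isotope impurity corrections for our reagent lot. As always, I will drop spectra with weak signal or heavy co-isolation. Most labeled peptides should have all six channels.
5. I will sum the remaining intensities by site and correct for sample input. Then I will adjust for the measured protein abundances, so that a more plentiful protein is not mistaken for a more oxidized one.
6. I will compare the three droughted samples with the three watered ones on a log scale and correct for multiple testing.

Thursday's booking can go ahead with no method development.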